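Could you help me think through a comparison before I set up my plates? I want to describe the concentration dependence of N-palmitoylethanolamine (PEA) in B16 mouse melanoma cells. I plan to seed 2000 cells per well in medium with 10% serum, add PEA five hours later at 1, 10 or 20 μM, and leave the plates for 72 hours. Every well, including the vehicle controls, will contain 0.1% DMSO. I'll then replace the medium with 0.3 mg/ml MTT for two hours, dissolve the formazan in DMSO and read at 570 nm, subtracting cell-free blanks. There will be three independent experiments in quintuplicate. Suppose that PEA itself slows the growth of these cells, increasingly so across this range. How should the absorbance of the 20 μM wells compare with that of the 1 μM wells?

The comparison requires that more added PEA gives more exposure, and that absorbance follows viable cell number. PEA is poorly soluble in water and can adsorb to plastic, while serum albumin binds it and cellular enzymes hydrolyse it. Free concentrations will therefore be below nominal ones. However, albumin also keeps the lipid dispersed, and losses would have to erase a twentyfold dose difference to equalise the wells. That is unlikely in 10% serum with a fully dissolved stock, and the 0.1% DMSO is low and matched throughout.

The final DMSO step acts on cells that can contain melanin, which absorbs at 570 nm and is absent from cell-free blanks. To conceal growth inhibition, PEA would have to induce enough pigment to replace the lost formazan signal. Pigment from a single monolayer should be small beside two hours of formazan production. Replacing the medium also removes secreted melanin and most residual PEA, which has no reducing group likely to convert MTT directly.

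The well surface limits growth too. Assuming a 96-well plate and a doubling time of roughly 16 to 20 hours, 2000 cells could become about 25,000 to 45,000. The fastest-growing wells may approach confluence, which could narrow the difference but would not reverse it.

The 20 μM wells should therefore have lower blank-corrected absorbance than the 1 μM wells, with 10 μM in between. Expressed relative to vehicle, the readings will describe the concentration dependence as planned, although MTT alone cannot distinguish slower division from cell death.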